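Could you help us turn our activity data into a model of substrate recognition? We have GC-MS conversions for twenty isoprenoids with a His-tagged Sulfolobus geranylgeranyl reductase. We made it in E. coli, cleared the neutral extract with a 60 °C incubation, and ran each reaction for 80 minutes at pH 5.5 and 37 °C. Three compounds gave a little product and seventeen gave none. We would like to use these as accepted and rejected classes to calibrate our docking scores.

Remake the enzyme without heating before you assign any classes. Capture it on cobalt resin, elute at pH 7.4, and bring it to pH 5.5 only when putting each reaction together. The heat-cleared protein can mostly precipitate at that acidity despite looking fine beforehand, so your model could learn false rejections. The evidence is slim, so incubate old and new stocks as for an assay, centrifuge, and locate the enzyme by SDS-PAGE. Once the new stock stays dissolved and converts a known substrate, repeat all twenty reactions and calibrate on those.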